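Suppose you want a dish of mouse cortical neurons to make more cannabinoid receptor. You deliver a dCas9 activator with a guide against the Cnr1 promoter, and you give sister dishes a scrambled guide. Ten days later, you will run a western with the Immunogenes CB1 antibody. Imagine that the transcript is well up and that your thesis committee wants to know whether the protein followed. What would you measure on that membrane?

Your eye will go to the darkest band, around 33 kDa, and that band shows no clear response. Look above it. The pale band around 45 kDa goes up roughly two to five times. They might be differently glycosylated or spliced forms, but nobody knows why just one responds.

Could you simply add them? Imagine that the pale band supplies a fifth of the signal and triples. Twenty units become sixty, the other eighty stay put, and your total rises only 1.4-fold. So give each band its own measurement.

Now, different labs get different results here, which means you check your own dishes. Run both lysates in twofold dilutions, and measure each band where halving the load halves the signal. Divide by actin, and then by the average for that band in the scrambled controls. Show your committee both numbers, with their masses.

If both go up together, quantify as usual. If neither does, try another antibody. And if only the upper one does, make it your lead readout and back it up with the Cayman antibody or an agonist response.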